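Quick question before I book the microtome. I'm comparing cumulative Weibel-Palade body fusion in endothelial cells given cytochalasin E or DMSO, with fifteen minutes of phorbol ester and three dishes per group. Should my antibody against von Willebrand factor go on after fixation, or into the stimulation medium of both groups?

The second way attaches a probe to a target that is still functioning, which can change what the target does. Beacons for counting RNA in live cells can similarly raise its level, probably by stabilising it.

Your antibody would trap cargo, making actin seem to restrain granule merging. Giving it to both groups won't cancel that. Cytochalasin alone leaves granules open for minutes without increasing cumulative fusion, and antibody alone adds little. Together they raise it from about 10% to half, probably because clathrin-mediated retrieval stalls.

Label after fixation, unpermeabilised, with antibody and 10 nm gold, and score the fraction of fused granules touching another. Add drug and DMSO dishes with antibody during stimulation to measure the interaction, but estimate the drug's own effect without them.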